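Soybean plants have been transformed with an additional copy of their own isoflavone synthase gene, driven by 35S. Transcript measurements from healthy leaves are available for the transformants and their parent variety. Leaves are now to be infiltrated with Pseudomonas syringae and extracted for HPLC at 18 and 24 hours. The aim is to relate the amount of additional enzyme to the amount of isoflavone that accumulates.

Start with where the transcript comes from. Wild type contains a native contribution, N. A transformant contains N plus a transgenic contribution, T, assuming for simplicity that the transgene leaves the native gene alone. Healthy leaves therefore give the ratio (N + T)/N, or 1 + T/N.

Now let infection multiply the native contribution by a and the transgenic contribution by b. The ratio becomes:

(aN + bT)/(aN) = 1 + (b/a)(T/N).

The healthy-leaf value carries over only if a equals b. Strong native induction makes a large and pushes the ratio towards one, even with an unchanged transgene. If b exceeds a, healthy leaves understate the advantage.

Nor can b be assumed to equal one. Output from 35S may sink, remain level or grow within roughly a day. The evidence is patchy, and disagreement between labs remains unexplained, so measure your own construct. The procedure follows from these unknowns.

1. Both factors can depend on place and time. Split the infiltrated tissue itself between HPLC and expression assays at 18 and 24 hours. This matters most. Earlier times or distant leaves need their own measurements.
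2. Infiltration and insertion site can also affect expression. Include untreated baselines and time-matched mocks for the parent and at least two independent transformants.
3. The ratio concerns totals, so use assays that detect both native and transgenic products. Measure protein alongside RNA, because translation and turnover also determine enzyme abundance.
4. A 35S reference has its own unknown b. Normalise to references whose stability during infection you have established.
5. At each harvest, compute retention = infected transformant / mock transformant. This gives the net effect of infection on the line.
6. Compute overexpression = infected transformant / infected parent. This measures the ratio derived above directly.

Relate isoflavone content to that last ratio at the protein level. Where no excess is verified, unchanged isoflavones cannot show that additional enzyme has no effect.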